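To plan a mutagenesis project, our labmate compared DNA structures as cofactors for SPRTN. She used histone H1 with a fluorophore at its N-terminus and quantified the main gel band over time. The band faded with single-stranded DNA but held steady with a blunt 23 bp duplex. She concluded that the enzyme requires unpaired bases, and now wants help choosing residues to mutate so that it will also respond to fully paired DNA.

Hold off on choosing residues, because wild-type SPRTN probably already does what she hopes to engineer. With short blunt duplexes, it mostly takes about 2 kDa off the C-terminal end of H1. Her fluorophore stays on the large remaining piece, which can run with uncut H1, and the released peptide is dark. A steady band is therefore compatible with extensive cleavage. A mutant that merely cut deeper would seem to have gained a new DNA specificity.

She first needs a sound wild-type baseline. The change that matters most is to move the label: H1 should carry one Cy5, on a cysteine at its last position. Every cut in that tail will then subtract from the full-length signal. Unreacted dye must be removed, or it may cover the peptide.

Next, she should incubate 1 µM of this H1 with 2 µM SPRTN and 2.7 µM of each DNA at 30°C, pH 7.4 and 150 mM NaCl, withdrawing aliquots over two hours. Parallel tubes should omit DNA or enzyme. A catalytically dead preparation checks for contaminating proteases, and purifying the duplex guards against stray single strands.

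The aliquots go on a Tris-Tricine gel, stopped with the front still in place and imaged from top to bottom before staining. A DNA is an activator if any product, including the lowest band, grows beyond the controls. That growth should accompany loss of the parent signal.

For rates, she should divide parent fluorescence by its initial value, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare k(1 − P). Fragment sizes and self-cleavage of SPRTN belong in separate columns.

If her duplex releases the peptide, a better question for mutagenesis is what controls the depth of cutting. That conclusion would apply to this duplex and buffer in vitro, and longer or circular DNA would need its own test.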